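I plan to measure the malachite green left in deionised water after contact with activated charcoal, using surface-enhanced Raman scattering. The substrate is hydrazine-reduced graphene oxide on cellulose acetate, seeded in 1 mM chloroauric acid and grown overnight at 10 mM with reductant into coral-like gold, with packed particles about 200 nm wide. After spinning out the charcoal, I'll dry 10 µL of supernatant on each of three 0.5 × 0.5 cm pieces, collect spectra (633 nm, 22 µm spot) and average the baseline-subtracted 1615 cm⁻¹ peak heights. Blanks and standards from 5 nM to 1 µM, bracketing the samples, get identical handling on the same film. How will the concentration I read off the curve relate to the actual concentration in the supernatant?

My first thought is that most of the signal comes from tiny gaps between irregular gold particles, so the peak height could depend on where the laser lands. But a 22 µm spot over packed 200 nm particles covers roughly ten thousand of them. Even if only one in a hundred supplied a strong gap, I'd be sampling about a hundred such sites per spectrum, giving fluctuations on the order of ten percent before averaging three pieces. Uneven growth and drying rings will add scatter, but with the same film and handling for the standards, they shouldn't push the samples consistently high or low.

Could the surface fill up? At the top standard, 10 µL of 1 µM dye is 10 pmol, or roughly one molecule per four square nanometres of a flat piece that size. The coral structure provides considerably more area, so I'm below a monolayer. The best sites may start to fill and bend the curve, but bracketing standards will capture that, provided I follow the measured response.

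I also need the supernatant to behave like the standards. Charcoal can release salts or raise the pH, and alkaline conditions convert malachite green to its colourless carbinol, which loses resonance at 633 nm. That would matter with a distinctly alkaline, unwashed charcoal, which a quick pH reading would reveal. Nothing here points to one, and deionised water with the charcoal spun out should otherwise contain little to compete with a strongly adsorbing cationic dye.

I therefore expect the concentration read from the curve to approximate the actual supernatant concentration, without a substantial bias in either direction. As a rough estimate, I'd allow ten to twenty percent uncertainty, with poorer precision near 5 nM or wherever the curve flattens.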